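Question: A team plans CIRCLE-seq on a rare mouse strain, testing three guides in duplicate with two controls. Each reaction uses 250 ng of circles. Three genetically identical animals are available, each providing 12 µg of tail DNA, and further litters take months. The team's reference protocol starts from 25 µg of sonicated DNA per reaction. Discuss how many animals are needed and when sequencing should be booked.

Model answer: The animal count is obtained by dividing by a small, assumed efficiency. Any such estimate is only as stable as its denominator, and an efficiency quoted for one technique need not hold for another.

Eight reactions need 2 µg of circles. The reference implies 1% recovery, giving 200 µg of input, or seventeen mice. That answer commits the team to months of possibly needless breeding. It could even prove too low, since some sonication workflows recover much less, conceivably because damaged ends prevent fragments from acquiring both adapters.

CIRCLE-seq recovery is not a constant, and enzymatic fragmentation should be tried before more tissue is sought. At the roughly 7% it can achieve, the requirement becomes about 29 µg, within the 36 µg available.

Because that estimate is weakly established, the team should first digest 3.5–4 µg of comparable spare DNA to 300 bp without EDTA, complete the circle preparation, and measure the fraction recovered. At about 5.6% or above, three mice suffice and sequencing can be booked immediately. Below that, they should divide 2 µg by the measured fraction and allow one mouse per 12 µg.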